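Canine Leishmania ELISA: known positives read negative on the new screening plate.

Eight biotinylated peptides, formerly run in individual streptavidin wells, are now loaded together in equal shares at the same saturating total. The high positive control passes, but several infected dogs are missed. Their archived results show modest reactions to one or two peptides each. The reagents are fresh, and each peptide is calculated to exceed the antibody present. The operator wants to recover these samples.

The missed dogs had little signal to spare. Pooling usually pulls a serum below its best individual reading, so modest responses disappear first. The suspected cause is one-armed binding, since only about one neighbor in eight now carries the same epitope. Antigen excess does not prevent that.

1. Rerun positives, including the missed dogs, on individual peptides, the current pool and a pool of only the strong, frequently recognized peptides. Use identical conjugate and substrate, and subtract each serum's no-peptide blank.
2. Derive each pool's cutoff from uninfected dogs, since it may be higher than before.
3. Calculate retention as pooled signal divided by best individual signal, treating weak reactors separately. Dogs whose best signal is below the pool's cutoff divided by typical retention are at risk.
4. Restore a moderate peptide only if it recovers more dogs than it loses at matched specificity.
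5. Confirm on new sera against separate wells and the best single peptide. Keep separate wells if losses remain unacceptable.

The penalty varies between laboratories, so measure it even for two or three peptides.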